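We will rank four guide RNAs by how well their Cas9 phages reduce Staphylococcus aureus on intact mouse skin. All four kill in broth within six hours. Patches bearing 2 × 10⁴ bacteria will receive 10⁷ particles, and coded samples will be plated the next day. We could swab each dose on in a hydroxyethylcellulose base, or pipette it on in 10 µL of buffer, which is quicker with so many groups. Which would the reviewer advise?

Every candidate in this ranking relies on one shared step, its slow manufacture by the target cell. If the environment interrupts that step, good and bad candidates alike score near zero, and their order reflects noise.

All four guides, and Cas9 itself, must be made by bacteria on the skin. Ten microliters of buffer will keep them wet for only about 15 minutes, after which expression is probably suppressed. You could select a winner by chance, or reject four useful guides.

Choose the cellulose base, prepared as a sterile hydrogel without preservatives. At your ratio of 500 particles per cell, Cas9 phage can produce no detectable killing in liquid and a clear reduction in gel. Support for this is narrow, and improved contact may contribute, but I wouldn't rely on a pause for adsorption instead.

After confirming that the gel spares the phages and the strain, blend 10 µL of each stock at 10⁹ particles/mL into 40 µL of it. Score every guide against non-targeting phage in that same gel. Apply equal volumes, leave them wet, and establish before the ranking begins that the patches remain moist for six hours.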